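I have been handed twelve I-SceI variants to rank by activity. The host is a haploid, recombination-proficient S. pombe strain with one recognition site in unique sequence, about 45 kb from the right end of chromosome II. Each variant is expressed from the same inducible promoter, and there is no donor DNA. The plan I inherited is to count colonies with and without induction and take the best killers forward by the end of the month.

First I need to know whether this break would kill. I will look for essential genes between the site and the telomere. If there are none, I will search inward, up to the first essential gene, for repeats shared with chromosome ends. The tip can be discarded, and degradation can travel roughly 20 kb to a repeat that recombines with a similarly oriented copy to gain a new end. That removes the target, so nearly every cell could survive an excellent enzyme. Unique sequence at the cut does not prevent this.

The evidence comes from one terminal locus, so I will pilot active and inactive enzymes, running qPCR across my site during the first hours, normalized to an uncut locus. Efficient cutting with normal plating would rule out this readout.

My best option is to move the site to lys1, with essential genes on both sides and no nearby flanking direct repeats. After confirming killing there, I will divide induced by uninduced colony counts and normalize to a no-site control. The lowest survival marks the most active variant.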